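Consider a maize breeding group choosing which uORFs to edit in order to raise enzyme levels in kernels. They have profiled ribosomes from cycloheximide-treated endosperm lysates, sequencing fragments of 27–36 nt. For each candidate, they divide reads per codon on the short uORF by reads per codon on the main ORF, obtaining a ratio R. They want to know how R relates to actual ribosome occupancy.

Each monosome leaves either a long footprint or, with its A-site vacant, one of 21–25 nt, even under cycloheximide. Only long ones were sequenced, so observed density equals total density times the long fraction, f. Dividing between regions and ignoring disomes gives:

corrected ratio = R × f(main ORF) ÷ f(uORF).

Short footprints, usually minor but sometimes half, can accumulate near starts and, on single-lab evidence, at stops and in leaders. Hence f(uORF) is probably smaller and R low, perhaps marginally. Because laboratories' results conflict, collect 20–38 nt and measure both fractions yourself.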